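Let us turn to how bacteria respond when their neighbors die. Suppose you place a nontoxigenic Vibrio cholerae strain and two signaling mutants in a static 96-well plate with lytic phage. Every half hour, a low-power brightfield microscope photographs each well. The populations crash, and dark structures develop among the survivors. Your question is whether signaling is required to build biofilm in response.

Before measuring those structures, ask which of them would form with no matrix at all. Following lysis, matrix-deficient cells can collect into large masses that wild type does not produce, perhaps because released polymers push them together. Count those, and the difference between strains shrinks or even reverses.

So the most important wells contain a strain lacking essential polysaccharide synthesis genes, plus phage, imaged for the entire run. Include it without phage too, but do not expect those wells, or blanks, to reveal the problem.

Now segment everything with one fixed threshold and compare object areas over time. Your instinct will be to discard specks, yet here the unwanted objects may be the biggest. Pick a maximum area above mature wild-type colonies and below the control's masses. Impose it on all strains, add up inverted intensity inside what remains, and report the masses separately.

This rule has little support beyond one host and phage, so check that fresh control wells score near zero. Confirm your ranking with a matrix reporter, and switch to matrix labeling for confluent films or overlapping sizes.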